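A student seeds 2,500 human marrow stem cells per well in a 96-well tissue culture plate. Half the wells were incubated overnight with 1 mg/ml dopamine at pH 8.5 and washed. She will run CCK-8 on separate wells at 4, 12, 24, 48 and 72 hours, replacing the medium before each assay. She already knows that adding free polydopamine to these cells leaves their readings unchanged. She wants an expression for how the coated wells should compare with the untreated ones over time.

Begin with what produces the color. After subtracting a cell-free blank for the same surface, the signal is S = qN, where N is cell number and q is activity per cell.

Of N₀ cells seeded, a fraction a attaches. Approximating subsequent growth as exponential at rate k gives

S(t) = q × a × N₀ × exp(kt).

Use p for polydopamine and u for uncoated wells. Dividing their signals at the same time cancels N₀:

R(t) = (qp/qu) × (ap/au) × exp[−(ku − kp)t].

Activity per cell is expected to be similar, making the first factor about 1. Better attachment makes the second exceed 1, and reasoning from stickiness alone stops there. But contact with a substantial polydopamine film can slow division, so kp is below ku and the third factor keeps shrinking. Her free polydopamine result says nothing about kp, because those cells were not growing on a film.

Setting R = 1 gives the crossover:

t* = ln(ap/au) / (ku − kp).

Plastic already captures cells well, so the attachment advantage is modest and t* comes early. Expect R above 1 for roughly 12 hours and below 1 over 24–72 hours, although both populations keep multiplying. On a substrate where cells barely attach, ap/au could be large enough to preserve a net gain.

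Results vary among laboratories, so she should test the terms in a pilot.

1. Calculate R at every sampling time and find where it passes 1.
2. Obtain N from DNA in parallel wells, then compare S/N between surfaces.
3. During exponential growth, calculate k = ln(N₂/N₁)/(t₂ − t₁) and doubling time = ln 2/k. Confirm slower division with EdU.
4. Incubate the reagent and its colored product on cell-free coatings to exclude interference.

A lower S with unchanged S/N means fewer cells, and does not by itself establish toxicity.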